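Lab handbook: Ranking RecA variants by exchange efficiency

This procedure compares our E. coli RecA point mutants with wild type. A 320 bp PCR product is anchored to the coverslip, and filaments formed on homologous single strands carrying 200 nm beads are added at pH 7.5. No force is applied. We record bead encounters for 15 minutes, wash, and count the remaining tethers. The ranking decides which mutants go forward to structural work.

Rebuild the target first. Short blunt duplexes barely react under these conditions, so even wild type would look inactive.

1. Design a 5′-anchored strand fully complementary to the invader, and an outgoing strand leaving 35–40 nucleotides exposed at each end. These tails matter most, probably because they ease invasion.
2. Amplify each strand separately, with nested primers for the outgoing one. Use a 5′-phosphorylated primer for each unwanted strand so that lambda exonuclease can remove it.
3. Digest, gel-purify, anneal the target and gel-purify again, because bare anchor strands capture beads without exchange.
4. Preform filaments with 2 µM RecA, 2 mM ATP and regeneration to prevent ATP depletion.
5. Divide wash-resistant tethers by encounters exceeding 200 ms, which excludes passing beads. Expect 10–20% for wild type and a few percent at most with no RecA, heterologous DNA or ADP.
6. Check products against a full-duplex standard's Brownian motion, since only about two-thirds match.
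7. Confirm the ranking by release of beads attached to the outgoing strand, because tails may reward annealing activity.

The evidence is limited, so pilot wild type first.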